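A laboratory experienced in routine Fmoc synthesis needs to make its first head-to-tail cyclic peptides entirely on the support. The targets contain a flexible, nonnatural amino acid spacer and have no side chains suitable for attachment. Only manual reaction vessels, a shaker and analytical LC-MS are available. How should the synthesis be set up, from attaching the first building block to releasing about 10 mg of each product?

Use a backbone amide linker (BAL) and anchor the spacer through its nitrogen, with its acid protected as an allyl ester. Provided the spacer is achiral and longer than an alpha amino acid, this avoids both diketopiperazine loss and epimerization at ring closure. Allow 0.1 mmol per peptide, aim for 0.2 to 0.4 mmol/g to limit oligomers, and take one target through first.

Shake the aldehyde resin overnight with ten equivalents each of amino ester hydrochloride and sodium cyanoborohydride in DMF, working in a hood and segregating the cyanide waste. Acylate the hindered secondary amine twice for two hours with Fmoc amino acid, HATU and DIPEA (5:4.8:10 equivalents) in dichloromethane/DMF. Check with chloranil, cap, and measure the loading by Fmoc release before extending normally.

Aliphatic ω-amino acids can also be loaded unesterified onto indole aldehyde resin. Shake 20 equivalents in 3:2 acetic acid/methanol overnight at 37 °C with plenty of 3 Å sieves, which give better loading than orthoformate. Decant the suspension and reduce overnight with 30 equivalents of cyanoborohydride, vented. Protect with Fmoc-OSu, then trityl chloride, both with DIPEA. An hour in acetic acid/methanol/triisopropylsilane (80:15:5) then replaces the palladium step.

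Remove the allyl group with tetrakis(triphenylphosphine)palladium (0.2 equivalents) and phenylsilane (20) in nitrogen-purged dichloromethane, twice for 30 minutes, venting occasionally. Wash with sodium diethyldithiocarbamate in DMF, remove Fmoc and wash out all piperidine.

Cyclize with PyBOP (3 equivalents) and DIPEA (6) for 2 to 16 hours, following test cleavages by LC-MS. Avoid HATU here because it can cap the amine. Try PyAOP if closure stalls, or lower the loading if dimers appear.

Cleave with TFA/triisopropylsilane/water (95:2.5:2.5) for two hours, concentrate and precipitate with ether, keeping the supernatant. Without preparative HPLC, use a C18 cartridge with stepwise acetonitrile elution for cleanup.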